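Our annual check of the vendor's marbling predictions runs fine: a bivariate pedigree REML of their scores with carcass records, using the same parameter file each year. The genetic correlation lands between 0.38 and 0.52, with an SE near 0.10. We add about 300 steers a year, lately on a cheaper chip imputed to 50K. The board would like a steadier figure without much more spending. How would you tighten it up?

I'd pool all years in one analysis and report that estimate, updated annually. With an SE of 0.10, a range of 0.38 to 0.52 is ordinary sampling noise. If each run uses one year's steers, pooling four should bring the SE to about 0.05. Fit contemporary group and slaughter age for marbling, and year and chip for the score. Have the vendor rescore everyone with one version of the equation.

Before pooling, check whether the parameter file fixes the score's residual variance near zero. That can work for true 50K genotypes, but it forces imputation error into the genetic variance and can pull the correlation down as cheaper chips accumulate. Estimate the residual variance and covariance, by chip if possible, and compare with a run on the 50K steers alone.

If you already pool, halving the SE takes roughly four times the data. The cheapest gains are existing carcass records from ungenotyped relatives, or sharing data with another of the vendor's customers. Spread new steers over many sires, and exclude any used in the vendor's training.

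For a yearly check, regress marbling on score within contemporary group and watch for a drifting slope. Give the board the pooled correlation with its 95% interval, plus the marbling difference between the top and bottom quarters on score.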